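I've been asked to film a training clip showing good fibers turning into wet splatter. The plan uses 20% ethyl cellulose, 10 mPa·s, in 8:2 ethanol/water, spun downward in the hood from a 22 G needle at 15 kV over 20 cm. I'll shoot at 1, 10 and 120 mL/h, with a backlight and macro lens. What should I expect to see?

Thin jets are hard to film, but the lens and lighting should handle that. The script, though, assumes that if some excess is bad, a great excess must be worse. That needn't hold when speeding up also removes one source of trouble.

Here that source is drying at the tip, which a very fast feed probably overtakes. Ethanol loss in flight may then precipitate the polymer before all the solvent has gone. My intended disaster shot would show the best spinning of the day, under a caption saying the opposite.

I should expect a rounded, clog-prone cone and beaded fibers at 1 mL/h, and greater instability at 10. At 120, within this formulation's stable window of 100–150 mL/h, the cone should vanish into the needle while a steady jet lays down porous, bead-free microfibers, more uniform than the first batch. I'll add shots at 30 and 60 mL/h, confirm the fibers by electron microscopy, and rewrite the clip to show spinning failing and then recovering.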